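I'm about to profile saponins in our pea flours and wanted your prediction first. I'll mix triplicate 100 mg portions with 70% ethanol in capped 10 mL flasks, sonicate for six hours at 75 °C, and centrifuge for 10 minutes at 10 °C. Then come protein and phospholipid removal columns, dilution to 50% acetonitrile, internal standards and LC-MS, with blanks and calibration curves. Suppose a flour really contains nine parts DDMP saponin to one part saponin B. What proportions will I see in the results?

I'd expect mostly saponin B, possibly with very little DDMP saponin left, though I can't give an exact ratio. The DDMP group is attached by a heat-labile linkage, and losing it gives saponin B and maltol. Would brief, cool sonication matter? Probably not, and ethanol offers some protection, but six hours at 75 °C with 30% water is ample for extensive conversion. Cold centrifugation won't reverse that, and standards added afterwards can't correct it, although the molar total may still be about right. I'd extract for around 30 minutes at room temperature or below, keep extracts cold, inject promptly, and run a short time course to check recovery and ratio.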